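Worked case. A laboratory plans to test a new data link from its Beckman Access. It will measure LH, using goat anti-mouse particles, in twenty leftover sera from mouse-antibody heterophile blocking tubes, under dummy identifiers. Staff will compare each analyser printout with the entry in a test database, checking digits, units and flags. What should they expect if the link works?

These specimens contain an additive that the assay's reagents can recognise, a combination that can generate false readings. On Beckman LH, the tubes leave most values nearly unchanged but inflate a substantial minority 2- to 40-fold, an effect not mirrored on Roche. Interaction between blocker and particles is the likely explanation.

Such rises may well occur here, but they mislead only when the number is taken to represent someone's hormone concentration. This exercise asks whether a number is copied faithfully, and an inflated value serves as well as a true one. Staff should use the leftovers as planned, expect twenty exact matches, and treat any mismatch as a transfer fault.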